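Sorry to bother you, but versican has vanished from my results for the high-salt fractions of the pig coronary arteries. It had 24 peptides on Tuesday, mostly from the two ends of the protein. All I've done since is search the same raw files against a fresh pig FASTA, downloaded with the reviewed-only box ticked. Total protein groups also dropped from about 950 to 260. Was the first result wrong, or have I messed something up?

Your first result is very probably right, and the culprit is the reviewed-only box. Reviewed UniProt (Swiss-Prot) holds only about 1,500 pig proteins, against more than 20,000 protein-coding genes, so most pig sequences sit in the unreviewed section. The search can't find a protein that isn't in the FASTA, which explains both the missing versican and the fall to 260 groups. It's an easy trap, because that setting works well for human and mouse, and your raw files are unharmed.

To confirm it, open the new FASTA in a text editor and search for VCAN, versican and Tuesday's accession. I'd expect either no entry for the core protein or only a short fragment.

Then download the Sus scrofa reference proteome from UniProt with unreviewed entries included, which should give you tens of thousands of sequences. Check that it contains a full-length versican, add your usual contaminants, and search again with Tuesday's settings at 1% FDR. You should get back to roughly 950 groups, with small differences if the release has changed. If you don't, rerun with Tuesday's FASTA, whose name should be in the search log, and compare the two parameter files for a reset enzyme, modification or mass tolerance.

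Finding 24 peptides mostly from the two ends is just what genuine versican looks like. The globular G1 and G3 domains digest well, whereas the long middle region carries chondroitin sulfate chains and other sugars, and yields few peptides that an ordinary search can identify. Versican is also a major arterial proteoglycan, and the high-salt fractions of an anion exchange run are where it belongs.

It may come back under a different accession or split across several isoform entries, so look for it by gene name or by Tuesday's peptides. If that redundancy gets in the way, the one-protein-per-gene download gives tidier groups at the cost of isoform detail. Whichever you choose, save a dated copy and use it for the whole study.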